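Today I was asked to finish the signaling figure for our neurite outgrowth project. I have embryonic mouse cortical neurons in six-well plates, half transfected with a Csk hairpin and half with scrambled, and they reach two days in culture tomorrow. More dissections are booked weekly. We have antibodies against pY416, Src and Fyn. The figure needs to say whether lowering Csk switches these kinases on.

I must biotinylate the cell surface before lysis, then keep SDS out of the extract. That lets streptavidin retrieve the unlabeled kinases through their surface partners. Csk operates at that membrane, and an ordinary lysate adds internal kinase that probably drowns out the effect, even after normalization to total Src.

Tomorrow the wells get 0.5 mg/mL sulfo-NHS-biotin for half an hour at 4°C, followed by two 50 mM glycine washes. I'll lyse in 1% Triton buffer with protease and phosphatase inhibitors, clear it, and hold back input. The rest spends an hour on cold streptavidin-Sepharose before washing and boiling.

From one unsaturated blot with fixed loading proportions, I'll calculate (pull-down pY416 / input pY416) for knockdown, divided by the same quantity for scrambled. Each dissection contributes one value to a t test against one.

The figure should also show each fraction separately, plus captured Src and Fyn to reveal recruitment. An unlabeled well will give background. Since the precedent is a single hairpin, I'll ask for another as confirmation.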